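A dilution test is meant to reveal whether an inhibitor lets go of its enzyme. Mildly reactive compounds may let go after one hour's contact but hold permanently after twelve, probably because bonding trails binding. A short test misclassifies them as reversible.

Marrow cultures can mislead too. Harvested at the conventional week, certain mouse progenitors yield hardly any of the immune cells wanted, although they produce well in week three, probably after passing through intermediate stages. Both procedures stop before the slower cases have finished.

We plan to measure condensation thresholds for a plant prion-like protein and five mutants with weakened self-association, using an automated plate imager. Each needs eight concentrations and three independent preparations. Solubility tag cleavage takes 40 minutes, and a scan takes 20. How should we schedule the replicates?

Fitting all the replicates into one afternoon would impose a short cutoff on deliberately impaired samples, turning any delay into apparent failure. Like the mild inhibitors and late progenitors, the mutants could be underrated, with every replicate agreeing on too high a threshold.

Some weak prion-like constructs stay clear for 10–12 hours after cleavage before condensing, probably through slow nucleation. For this plant protein that is only a suspicion, but until it is checked, early clear wells cannot bound a threshold.

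1. Put all six constructs on one plate per preparation, sealing it upon protease addition and keeping its temperature constant.
2. Scan the first plate at 2, 12 and 24 hours, extending if thresholds are still falling.
3. Book the remaining plates for one shared incubation time of at least 12 hours, set by the slowest construct. Shorten it only if every threshold proves stable earlier.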